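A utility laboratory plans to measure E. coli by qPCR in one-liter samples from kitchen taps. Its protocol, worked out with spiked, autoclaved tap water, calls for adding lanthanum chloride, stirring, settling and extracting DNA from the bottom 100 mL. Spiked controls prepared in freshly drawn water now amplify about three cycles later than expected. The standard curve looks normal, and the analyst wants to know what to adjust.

**Likely cause:** The cells are staying in suspension. Lanthanum can work in autoclaved tap water yet give no enrichment in fresh water. Insufficient alkalinity is suspected, though unproven. Adjusting pH between 7 and 9 does not fix it.

**Remedy:**

1. Dissolve 1.68 g of sodium bicarbonate in each liter (20 mM) before adding any lanthanum.
2. Add 2 mL of 100 mM lanthanum chloride (0.2 mM).
3. Mix for 20 minutes and settle for 60.
4. Draw off the upper 900 mL, saving an aliquot, and homogenize the remainder.

**Confirmation:** Run replicates of fresh, spiked water with 0, 10 and 20 mM bicarbonate. Multiply each phase's DNA concentration by its volume, then divide the floc amount by the sum of both. A share near 10% means no enrichment, since you kept 10% of the water. Aim for more than 60%.

Evidence across water supplies is thin, and capture varies by species, so check each target. If capture stays poor, use membrane filtration.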